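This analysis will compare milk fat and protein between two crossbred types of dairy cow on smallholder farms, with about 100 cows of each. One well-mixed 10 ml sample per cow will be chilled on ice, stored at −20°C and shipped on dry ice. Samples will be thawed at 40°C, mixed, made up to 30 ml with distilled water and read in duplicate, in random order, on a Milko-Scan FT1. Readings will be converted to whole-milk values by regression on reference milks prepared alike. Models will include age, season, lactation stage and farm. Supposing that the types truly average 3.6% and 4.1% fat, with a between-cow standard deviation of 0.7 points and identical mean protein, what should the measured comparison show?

The comparison should show a fat difference of about 0.5 percentage points, with means near 3.6% and 4.1%, and no protein difference beyond sampling noise.

With 100 cows per type and a standard deviation of 0.7, the standard error of the fat difference is about 0.10 points. A typical 95% confidence interval would therefore run from roughly 0.3 to 0.7. The true difference is about five standard errors, giving better than 99% power at the 5% level in a simple comparison. Adjusting for age, season and lactation stage may improve precision, while adjusting for farm could cost some if few farms keep both types. The protein interval should include zero in about 19 of 20 such studies.

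The threefold dilution could only change this reading if it brought the signal close to instrument noise or distorted it in a way the calibration missed. The diluted samples will contain about 1.20% and 1.37% fat and roughly 1% protein, all readily measured by mid-infrared analysis. Assuming a reading error of roughly 0.01 to 0.02 points, conversion back to whole milk gives 0.03 to 0.06. Even with an overall error of 0.1 points, allowing for pipetting, the observed standard deviation would rise only from 0.70 to about 0.71. Any systematic change in slope or offset caused by dilution is absorbed by the regression, because the reference milks are prepared in the same way.

Both types also share the same freezing, warming and mixing, and random reading order prevents instrument drift from favouring either. The converted values will therefore be read as whole-milk composition, and the adjusted differences will be reported with their confidence intervals as differences between the two crossbred types.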